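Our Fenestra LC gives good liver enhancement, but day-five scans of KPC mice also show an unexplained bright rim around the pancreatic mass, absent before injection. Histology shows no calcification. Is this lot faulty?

Probably not. Good liver enhancement suggests the lot is working, and the rim is most likely contrast retained in the tumour. Although it is a liver agent, intravenous Fenestra LC slowly accumulates in KPC tumours despite their poor perfusion. They become patchily bright by 24 hours, and enhancement can last at least six days, by then mainly at the border. Leakage from vessels and uptake by macrophages might explain this, but the mechanism is unknown.

The next possibility is normal tissue wrapped around the mass. Enhanced spleen or liver, or duodenum containing excreted contrast, can look like a rim in one slice. If you injected intraperitoneally, residual emulsion on the tumour surface or in the omentum becomes the leading explanation, and intravenous dosing should reduce that coating.

Start by following the rim through your existing scans in all three planes. A crescent continuous with an organ is anatomy, and bowel contents will shift on a repeat scan a few hours later. A fixed shell following the tumour favours retention. To confirm uptake at the next necropsy, scan the tumour freshly excised and rinsed, with liver and spleen as bright references and kidney as a dim one. If you want to explore the cause, stain your existing blocks for F4/80 or CD68 and see whether the macrophages match the rim. Freeze some tumour edge for Oil Red O, since paraffin processing removes lipid.

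For the next run, image two or three mice before injection and at about four hours, 24 hours and five days, with identical settings and a water tube. Patchy uptake followed by a rim that persists as blood and liver fade supports retention. I would only pursue the lot with the supplier if the emulsion has separated or been frozen, or if earlier lots gave no rim under the same protocol.

Meanwhile, carry on with the liver imaging, scanning before each repeat dose to measure carryover. The rim can help you locate the mass, but include the dim regions when outlining it. Don't interpret the rim as viable tumour or treatment response, and use ultrasound for primary size if it confuses the boundary.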